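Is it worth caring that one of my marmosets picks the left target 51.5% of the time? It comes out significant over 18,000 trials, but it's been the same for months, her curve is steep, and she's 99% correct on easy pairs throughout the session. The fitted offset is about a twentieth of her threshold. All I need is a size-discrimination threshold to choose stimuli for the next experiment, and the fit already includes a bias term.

No, it isn't worth worrying about, and you can use the threshold you have. With 18,000 trials, the standard error on her choice proportion is about 0.4 percentage points, so even a trivial preference comes out significant. What matters is its size, and an offset of a twentieth of threshold is negligible for choosing stimuli. Months of stability, a steep curve and 99% on easy pairs all describe an animal doing the task well.

Your bias term already separates the preference from her sensitivity. Take the threshold from the slope of that fit, or equivalently from half the distance between the 25% and 75% leftward-choice points. I wouldn't add correction trials or adjust rewards, since that could disturb excellent performance.

For the next experiment, present the larger target equally often on each side at every size difference, so the preference averages out. If you want a range of difficulties, about 0.5, 1, 2 and 4 times threshold is a sensible start, with the easiest pairs helping to keep her motivated. If her threshold has improved over the months, use the last couple of weeks of data so the stimuli match her current ability.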